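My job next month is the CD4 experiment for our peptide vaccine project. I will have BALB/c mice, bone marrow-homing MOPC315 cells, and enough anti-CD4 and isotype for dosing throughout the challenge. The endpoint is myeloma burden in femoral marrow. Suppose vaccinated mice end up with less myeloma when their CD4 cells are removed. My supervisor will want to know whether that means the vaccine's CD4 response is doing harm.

I couldn't conclude that, since anti-CD4 already appears to curb this line in vaccinated BALB/c mice. Perhaps it acts directly, as the cells seem to carry CD4, or perhaps it removes regulatory T cells. Either way, I could be destroying a useful response and still see less myeloma, provided the restraint outweighed the loss.

Would my existing controls catch it? The isotype binds no CD4, so it mimics none of this. Showing that the T cells have vanished doesn't address the antibody's other effects.

I need to see what anti-CD4 does when there is no vaccine response to remove. I'll challenge unvaccinated mice in parallel, give anti-CD4 or isotype on the same days, and harvest all the femurs together. Less myeloma under anti-CD4 there would flag an effect able to cover up lost protection.

In that case I'll try moving vaccinated donors' T cells into naive mice before challenge, one group getting everything and another getting cells sorted free of CD4 cells. I can't count on transfer working, so a small pilot comes first.

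I'm booking the extra mice today, and I'll report the CD4 role as undetermined for as long as an offsetting effect could explain a low burden.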